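A control that does a little of what the treatment does makes the treatment look weak. I met this today in reading about immune cells in collagen droplets. Equal attractant inside and outside should give them no direction, yet they can drift outward, possibly because collagen holds some attractant and leaves a gradient. Subtract that drift, and real directed migration goes with it.

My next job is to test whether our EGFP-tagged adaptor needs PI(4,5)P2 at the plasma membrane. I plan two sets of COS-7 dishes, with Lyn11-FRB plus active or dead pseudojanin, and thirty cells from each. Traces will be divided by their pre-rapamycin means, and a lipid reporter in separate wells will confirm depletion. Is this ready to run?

I have no dish showing the adaptor undisturbed. Like the uniform droplet, my dead-enzyme dish is only assumed to represent zero effect. It contains Lyn11-FRB, which can itself shift a peripheral protein off the membrane. That rests on one protein and has no explanation, but if it applies here I will have less to release and may wrongly report lipid independence. The reporter would respond regardless. And whereas drift shows in the tracks, my division would conceal the loss entirely.

I will first add dishes of adaptor alone and adaptor plus anchor, matched to the full system for expression, DNA and timing. I'll compare raw membrane/(membrane + cytosol) intensity, using free EGFP as the floor. If the anchor lowers it, I'll try less, confirming that localization recovers and the reporter still leaves. Any negative result gets retested without anchor, using 14 hours of constitutive 5-phosphatase IV against its inactive form.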